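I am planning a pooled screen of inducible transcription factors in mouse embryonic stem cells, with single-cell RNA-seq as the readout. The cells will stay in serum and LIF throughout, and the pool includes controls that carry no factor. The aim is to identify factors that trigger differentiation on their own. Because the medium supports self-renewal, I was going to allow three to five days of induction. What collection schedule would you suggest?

Collect your main sample about 24 hours after induction. LIF does not stop powerful factors from rewriting expression in the first 12–24 hours. After that, their cells proliferate less and die more, and undifferentiated cells overtake them, so even a three-day wait preferentially loses strong hits. If funds allow, add a sample near 72 hours for slow responders, keeping every early hit regardless. Support for this timing is limited, so first induce a few strong and weak factors separately and check markers, cell numbers and death at 12, 24, 48 and 72 hours.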